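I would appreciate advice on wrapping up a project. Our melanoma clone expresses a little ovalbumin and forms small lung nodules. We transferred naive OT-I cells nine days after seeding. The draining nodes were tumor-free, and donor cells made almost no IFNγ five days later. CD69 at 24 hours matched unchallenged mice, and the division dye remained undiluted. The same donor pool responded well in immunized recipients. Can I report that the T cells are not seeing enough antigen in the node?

Most people would start by calling this antigen ignorance, and here that is the right reading.

It goes wrong when IFNγ is the only evidence. Established melanoma lung nodules can trigger CD69 and division in tumor-free nodes yet yield few IFNγ producers, without invading or growing progressively. That is incomplete differentiation, and the better response just after seeding is probably an injection artifact. Reports vary with the lab and antigen, so recognition should be checked in each model.

You have made that check. Your cells neither raised CD69 nor divided, so there is no sign that differentiation ever began. The immunized recipients show that they were able to respond.

Go ahead with the write-up. Plot CD69, dye dilution and IFNγ for each mouse beside both control groups, using the same donor gates throughout. Report donor recovery to show that the cells reached the node. Conclude that presentation there was insufficient for detectable priming with this clone during this window. You do not need extra tumor lines or a transfer time course.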